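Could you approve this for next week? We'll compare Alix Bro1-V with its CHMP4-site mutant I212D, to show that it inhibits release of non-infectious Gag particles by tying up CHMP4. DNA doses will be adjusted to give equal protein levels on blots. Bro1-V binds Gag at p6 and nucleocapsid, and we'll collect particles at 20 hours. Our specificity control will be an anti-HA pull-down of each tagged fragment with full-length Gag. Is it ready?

The usual objection, that a mutant stops inhibiting because there's less of it, is covered by your matched protein levels.

What concerns me is a control that gives the same answer whether one connection works or two. A fallback can keep up the output while the process you care about has failed. Protein chemists meet this in bacteria engineered to insert phosphoserine: some strains substitute an ordinary amino acid when insertion fails, so the yield looks excellent although the phosphate is missing.

Your fallback is p6. It will keep Gag in the precipitate, and you'll conclude that the mutation touched nothing but CHMP4 binding. Worse, that contact is dispensable for inhibition, so the control would vouch for the wrong interaction.

The plan needs an addition. In Bro1-V, I212D also removes detectable nucleocapsid binding, so the mutant brings down full-length Gag but not Gag lacking p6. Add that target and one lacking nucleocapsid, and test both fragments against all three with input lanes. Keep exactly the constructs used for measuring release. Expect the p6 deletion to expose the defect, in which case your conclusion should read: "The mutation relieves inhibition and disrupts binding to both CHMP4 and nucleocapsid, so either or both may be required."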